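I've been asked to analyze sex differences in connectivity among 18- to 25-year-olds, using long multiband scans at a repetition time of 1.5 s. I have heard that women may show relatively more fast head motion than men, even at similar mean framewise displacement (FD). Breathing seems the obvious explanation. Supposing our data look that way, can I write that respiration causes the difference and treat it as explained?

No, I can't. What is solid is that young adults' motion has several reproducible dimensions. Magnitude supplies about half the variance across FD features, and spikiness, frequency content and autocorrelation add more. Breathing might contribute, as might movement style, but neither account is proven. The sex difference itself is small and tentative. Naming a cause also wouldn't tell me whether my connectivity result is affected.

That part I can examine. From each run I'll get the FD mean, median, standard deviation, skewness, log maximum, gamma shape and log scale. A maximal overlap wavelet transform will give the share of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Three Hurst estimates from wfbmesti complete the set. I'll average across runs, standardize, and take about five principal components, asking whether they differ by sex or predict connectivity beyond mean FD.

Since adjustment could also strip out real sex-related variance, I'll show the effect with mean FD only and with the components added, and mention breathing just as a possibility.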